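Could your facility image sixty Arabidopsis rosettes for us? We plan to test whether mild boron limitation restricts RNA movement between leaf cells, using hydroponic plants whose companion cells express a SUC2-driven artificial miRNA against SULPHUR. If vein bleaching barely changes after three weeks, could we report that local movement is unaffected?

Our images would sum all routes of delivery, and one working route can cover for another. Cells missing a protein-sorting factor, for example, can empty their Golgi on time through alternative tubules.

Your miRNA also reaches young leaves by phloem, entering mostly through primary plasmodesmata. This probably hides faults in secondary plasmodesmata, so any boron effect on those could be missed.

Please send plants with an epidermal ATML1-driven reporter too, since their bleaching requires crossing secondary channels. We would look for partial blade regreening against untreated controls, while you check that silencing persists in the epidermis. If treatment lowers miRNA abundance, don't rule out a transport defect: compare mesophyll/epidermis miRNA ratios, looking for a drop in treated plants.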